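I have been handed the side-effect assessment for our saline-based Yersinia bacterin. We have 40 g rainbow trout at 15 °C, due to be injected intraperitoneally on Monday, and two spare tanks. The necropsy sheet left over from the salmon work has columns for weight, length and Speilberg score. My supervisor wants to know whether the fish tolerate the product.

What would a column of zeros tell me? Only that nothing had stuck together. Speilberg grading brings in pigment at 5–6, but trout can develop it without adhesions, even after plain bacterin.

So I need two more columns, pigment and adhesions, each graded 0 (none), 1 (single), 2 (moderate) or 3 (extensive). I must check the fat under the needle site, and keep my belly incision clear of it.

Those grades still miss fluid. I'll note distension before cutting, then fluid and vaccine residue separately. Fibrin needs a microscope, so even from clean-looking fish I'll fix the injection site with its fat, anterior kidney, spleen, liver and heart. I'll request hematoxylin and eosin, plus martius scarlet blue to show fibrin in red.

The spare tanks get uninjected and buffer-injected fish, since injection alone can leave pigment and unvaccinated trout can have fibrin. I'll sample at three and ten weeks, compare scores within each date by Kruskal–Wallis and Dunn's tests, and report affected/examined counts. Evidence on timing is thin, so I won't assume that spots fade.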